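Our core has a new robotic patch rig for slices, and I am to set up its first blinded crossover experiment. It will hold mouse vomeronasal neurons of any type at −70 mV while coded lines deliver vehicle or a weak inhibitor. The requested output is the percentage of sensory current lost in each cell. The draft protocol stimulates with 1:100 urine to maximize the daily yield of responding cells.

A rushed run could label a real inhibitor inactive. Urine evokes only a few picoamperes, so a 20% loss sits in the noise, whoever moves the pipette. I will program the robot to screen apical neurons with 10 nM estradiol disulfate (E1050), accepting that most will be silent. Responders should give around 500 pA, making that loss about 100 pA. The evidence for this size is thin, so I will confirm it in our mice first. Each responder then supplies 1 − I(inhibitor)/I(vehicle), followed by a washout check.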